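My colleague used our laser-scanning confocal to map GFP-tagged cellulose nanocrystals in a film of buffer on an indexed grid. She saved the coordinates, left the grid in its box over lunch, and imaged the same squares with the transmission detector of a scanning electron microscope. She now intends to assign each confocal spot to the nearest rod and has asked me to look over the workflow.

Loose nanocrystals move and gather into clumps as water evaporates, whichever microscopes are used. The nearest rod after lunch may therefore be unrelated to the spot. She should repeat the preparation in 1% gelatin, which anchors dispersed crystals without extinguishing GFP or hiding them from electrons. That means warming equal masses of suspension and 2% gelatin at 45 °C for 15 minutes, cooling, depositing and blotting. Confocal imaging follows immediately, and electron imaging follows drying. Her instrument pairing needs its own check, so she should first confirm adequate contrast and unchanged arrangements of neighbors.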